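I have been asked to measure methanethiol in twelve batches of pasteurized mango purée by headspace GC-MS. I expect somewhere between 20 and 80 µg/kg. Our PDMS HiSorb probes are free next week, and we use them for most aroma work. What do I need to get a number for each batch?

I need a different sampler. Those steel-cored probes can miss methanethiol spiked into mango purée at hundreds of µg/kg, well above my range. A thin-film SPME device with one glass-jacketed PDMS stir bar reaches about 5 µg/kg. Labs get differing results, so I'll compare both samplers in triplicate on our purée, unspiked and with methanethiol alone at 10 and 100 µg/kg. No batch gets called negative without confirmed recovery. I'll book the job with the film and bar, suspended above the purée for 150 minutes at 40 °C.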